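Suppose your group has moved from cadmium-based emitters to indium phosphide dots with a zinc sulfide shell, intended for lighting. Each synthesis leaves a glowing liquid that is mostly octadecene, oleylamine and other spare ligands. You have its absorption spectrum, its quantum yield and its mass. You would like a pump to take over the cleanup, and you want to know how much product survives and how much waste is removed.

You might think of precipitating the dots with ethanol and catching them in a column, but those agglomerates do not adhere on their own. Load with methanol instead. It leaves the oil as a separate liquid, which coats hydrophobic beads and holds the dots there for washing.

This is established only for one CdSe/ZnS formulation, so test your material first. Shake crude, beads and methanol under ultraviolet light. You want glowing beads, without loose flocs or floating droplets. If the crude dissolves completely, this mechanism cannot work.

Next, pack nonporous, octadecyl-silanized glass beads of about 70–110 μm. Inject a dye pulse, and call the volume that elutes 99.5% of its integrated signal VE. Condition with methanol, then feed crude and methanol together, starting with 2 mL of crude per 24 mL column at up to 10 mL/min. Keep the glowing band within about three quarters of the bed. If dots break through, check wetting and load less.

Wash with about 2 VE of methanol. Only now bring in ethanol, for about 0.5 VE. It mixes more readily with oil and ligands, so it cleans efficiently but also erodes the film holding your product. Watch the outlet, and shorten this wash if dots escape. Elute with hexane, collecting the fluorescent fraction.

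For recovery, divide product absorbance times volume by feed absorbance times volume, using dilution-corrected first-exciton peaks. For removal, evaporate the waste, dry the residue overnight at 100 °C, and divide its mass by the crude mass. Recheck quantum yield, and measure leftover ligands by gas chromatography.

As a provisional target, aim to recover about four fifths of the dots and remove about four fifths of the mass. A ten-minute cycle does roughly the work of one precipitation and spin with similar solvent use, so what you gain is automation.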